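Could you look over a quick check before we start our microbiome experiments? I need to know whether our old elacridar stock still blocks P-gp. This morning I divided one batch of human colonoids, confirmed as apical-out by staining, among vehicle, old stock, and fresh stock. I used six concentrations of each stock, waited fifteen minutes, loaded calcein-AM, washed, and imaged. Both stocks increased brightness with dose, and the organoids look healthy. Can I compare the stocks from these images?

Yes, you can take increased brightness as reduced efflux here.

The time to worry is when groups differ in their ability to activate the dye. Microbial colonization, for instance, can raise carboxylesterases sharply while also raising P-gp, so extra fluorescence may accompany extra pump. If the colonoids are apical-in, they also retain exported substrate in the lumen, and brightness cannot rank the groups. You split a single batch this morning, so its esterase content is shared, and your pumps face the bath.

Analyze the images in the standard way.

1. Subtract background and measure mean intensity per organoid, using identical settings and checking that no pixels are saturated.
2. Average the organoids within each well, then divide by the vehicle mean.
3. Plot that ratio against log concentration and fit a curve for each stock.
4. Compare the midpoints and plateaus, with their uncertainties.

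If the curves agree within your normal assay variation, keep using the old stock. If its curve is clearly shifted toward higher concentrations, it has lost potency and should be replaced.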